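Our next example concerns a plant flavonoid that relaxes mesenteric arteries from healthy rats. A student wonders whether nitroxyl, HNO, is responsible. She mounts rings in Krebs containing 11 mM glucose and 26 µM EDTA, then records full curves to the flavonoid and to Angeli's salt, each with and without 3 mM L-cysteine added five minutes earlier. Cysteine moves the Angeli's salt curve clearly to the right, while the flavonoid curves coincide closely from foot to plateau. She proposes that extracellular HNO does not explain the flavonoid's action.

Is she entitled to say that? Recall when overlapping curves mislead us. In Krebs with no metal chelator, cysteine can fail to inhibit even a known HNO donor in these arteries. The suspected reason, still unproven, is that trace copper oxidises HNO to nitric oxide, which relaxes the vessel despite the cysteine.

Now look at her buffer. It contains EDTA, and her Angeli's salt result shows that cysteine works in this preparation. We can therefore analyse the experiment in the ordinary way.

First, fit each animal's curves to obtain the pEC50 and the maximal relaxation, with and without cysteine.

Second, subtract the pEC50 with cysteine from the control pEC50. Raise ten to that difference and you have the fold shift. A difference of zero means no shift, and a difference of one means tenfold.

Third, calculate the change in maximum. You need both measures, because either a rightward shift or a lower plateau counts as inhibition. Her Angeli's salt response would count as inhibited even if the highest concentration still relaxed the rings almost completely.

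Fourth, put confidence intervals on both changes. For the flavonoid, these tell the reader how large an effect the data could still accommodate.

Fifth, compare the two agents. Cysteine inhibits the known donor and leaves the flavonoid response alone, which argues against extracellular HNO. Her reading is right, and she should report it along with the buffer composition. She has no reason to repeat the experiment in another solution.

If she next wants to ask about nitric oxide, she can add 100 µM hydroxocobalamin fifteen minutes before the curve, using DEA/NO as her reference donor. If she moves on to diseased animals, that group will need its own Angeli's salt control. For the healthy arteries she has studied, her conclusion stands.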